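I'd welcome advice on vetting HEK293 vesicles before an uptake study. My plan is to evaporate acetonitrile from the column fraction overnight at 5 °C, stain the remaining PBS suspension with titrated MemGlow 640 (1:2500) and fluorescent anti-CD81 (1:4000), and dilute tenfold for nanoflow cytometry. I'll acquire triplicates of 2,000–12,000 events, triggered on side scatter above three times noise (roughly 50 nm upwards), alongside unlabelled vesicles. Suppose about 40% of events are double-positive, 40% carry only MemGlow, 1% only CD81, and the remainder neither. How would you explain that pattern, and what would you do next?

About 80% of events stain as membranous, and half of those carry detectable CD81. One concern is that free label or aggregates contribute. An antibody is roughly 10 nm across and a dye molecule smaller still, so neither trips a 50 nm scatter trigger. MemGlow aggregates are largely self-quenched, while antibody aggregates should appear in the CD81-only gate, which holds just 1%. Neither plausibly explains a 40% population.

Reagent supply is the next question. Assuming a 20 µM stock, MemGlow is at 8 nM, or roughly 500 molecules per vesicle at an illustrative 10¹⁰ particles/mL. An antibody stock of 0.2–1 mg/mL gives roughly 0.3–2 nM, against 0.1 nM CD81 if half the particles carry ten copies. Antibody is therefore in modest excess, although binding could take tens of minutes to hours, and tenfold more vesicles could exhaust it. Titration covers this, provided it included the antibody at the same particle concentration and incubation time.

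Acetonitrile could also linger, since its vapour pressure at 5 °C is only about a third of that at 25 °C. Serious membrane or antibody damage would probably require around 10% or more to remain. That is unlikely in a small, shallow, open sample, though possible in a deep tube, and substantial double staining argues against wholesale damage.

The likeliest explanation is an ordinary, heterogeneous vesicle preparation. The MemGlow-only events are mostly vesicles with no CD81 or too few copies to detect, and the unstained 19% are probably protein aggregates, background and dim vesicles. Next, run buffer-plus-label and detergent-lysis controls, confirm that the CD81 percentage sits on its titration plateau, and add CD9 and CD63 to characterise the remainder. Then proceed to uptake, dosing by membrane-positive particle count and removing free dye first, because dye that the cytometer ignores can still label cells.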